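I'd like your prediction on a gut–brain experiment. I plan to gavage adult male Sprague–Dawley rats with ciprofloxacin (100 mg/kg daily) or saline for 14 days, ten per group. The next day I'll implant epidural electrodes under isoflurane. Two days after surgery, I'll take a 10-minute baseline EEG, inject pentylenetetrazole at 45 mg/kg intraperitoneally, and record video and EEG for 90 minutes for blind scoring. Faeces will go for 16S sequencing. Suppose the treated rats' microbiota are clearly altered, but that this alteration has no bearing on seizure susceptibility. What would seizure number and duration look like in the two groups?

I want to follow the ciprofloxacin first, because fluoroquinolones can antagonise GABA-A receptors, the same receptors that pentylenetetrazole inhibits. Drug remaining in the brain could therefore worsen seizures and look like a microbiota effect. After each gavage, part of the dose is absorbed, a small fraction reaches the brain, and plasma levels fall with a half-life of roughly a few hours. The last dose is on day 14, surgery is on day 15 and the challenge is on day 17, so about 72 hours pass. Even allowing a generous six-hour half-life, that is twelve half-lives, leaving well under a thousandth of the peak. To matter, the drug would have to be retained in the brain at something near its dosing levels, and ciprofloxacin enters the brain poorly and is actively transported out. Surgery may disturb the barrier locally, but little drug remains by then.

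Next I ask what state the rat is in when it is challenged. It has had two weeks of gavage, an anaesthetic and two days of recovery from skull surgery. The isoflurane is long gone, while soreness, local inflammation and any analgesic could still shift seizure threshold somewhat. Both groups share those experiences, though. A difference would require the treated rats to be substantially sicker, for example dehydrated or eating poorly, or to have a lasting change in excitability from the earlier exposure. Neither seems likely with this regimen, and body weights and the baseline EEG would reveal gross problems.

I would expect seizure number and duration to be similar in the two groups, despite clearly different 16S profiles. At 45 mg/kg, most rats should show spike-wave discharges and myoclonic jerks within minutes, with some progressing to clonic or tonic–clonic seizures and activity subsiding over the recording. Individual responses will vary considerably, but the distributions should overlap, with no systematic increase in the ciprofloxacin group.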